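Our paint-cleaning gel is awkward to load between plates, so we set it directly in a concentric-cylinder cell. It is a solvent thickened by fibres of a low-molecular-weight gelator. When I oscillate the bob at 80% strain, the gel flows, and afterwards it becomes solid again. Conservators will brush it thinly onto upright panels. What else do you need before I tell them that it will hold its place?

I need to see it recover from roughly 700% strain. Brushing is much harsher than your test, and the choice of cell does not change that. At 80%, the gel probably flows with many fibres intact and ready to rejoin. Several hundred percent can damage the same material so badly that most of its stiffness never returns during the measurement.

Set a new gel in the cup for each run, and measure its resting G′ at 1 Hz within the linear range. Oscillate one filling at 100% and another at 700% for 10 minutes, then follow each at the small strain for 50 minutes. Do this three or four times. If G′ is still climbing, extend the wait for both.

Calculate healing as 100 times the recovered G′ divided by that filling's unsheared G′. Quote both values with their strains and durations, and let the larger strain guide your advice.

A slipping bob can also give low readings, so verify them with roughened surfaces. The upper strain rests on sparse evidence, and additional fillings at other amplitudes will locate your gel's own limit.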